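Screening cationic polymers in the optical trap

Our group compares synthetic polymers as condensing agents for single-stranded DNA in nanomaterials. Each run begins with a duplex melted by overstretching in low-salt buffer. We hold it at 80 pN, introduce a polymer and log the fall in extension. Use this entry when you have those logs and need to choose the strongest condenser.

1. Hold off on ranking. The peeled complement usually stays attached, and a polymer that couples it to the loaded strand shortens the tether simply by spreading the tension.

2. Calculate x(80) − x(40) to size this effect, using x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S) fitted to bare single strands. Typical inputs in 50 mM sodium are L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm. Expect about 0.05 nm/nt for complete coupling and less for partial coupling.

3. Overstretch a construct nicked twice on one strand to shed the segment between the nicks. Check its curve against the model to confirm that one strand remains.

4. Rerun every candidate at 80 pN in the same buffer. This step matters most, because the calculation cannot tell you whether a given polymer bridges strands.

5. Check occupancy from binding and washout rates, because sparse coating also weakens the signal.

6. Rank using single-strand shortening at several forces, since strong tension opposes condensation.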